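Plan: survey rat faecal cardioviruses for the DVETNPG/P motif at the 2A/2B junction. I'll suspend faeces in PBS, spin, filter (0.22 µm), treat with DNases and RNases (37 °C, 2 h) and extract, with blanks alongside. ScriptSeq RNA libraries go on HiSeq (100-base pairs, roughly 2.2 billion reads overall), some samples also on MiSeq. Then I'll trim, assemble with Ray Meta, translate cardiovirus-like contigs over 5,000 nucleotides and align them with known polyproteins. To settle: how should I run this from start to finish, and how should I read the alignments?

Your enrichment suits these viruses. Cardiovirus particles are about 30 nm across, so they pass the filter, and their capsids protect the RNA during nuclease treatment.

One concern is that assembly could drop or scramble the motif and create a false absence. However, it takes only 24 nucleotides to encode, so individual 100-base reads span it with flanking sequence. An error would have to dominate the reads there or produce a false join that preserved both the reading frame and the surrounding alignment. That is unlikely at reasonable coverage. Low coverage or mixed strains usually break contigs, costing you a genome without producing a convincing motif-free one.

A partial contig could also stop short of the junction, but your length cutoff largely prevents this. The junction lies near the middle of a roughly 8 kb genome, so a contig over 5 kb should nearly always include it.

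Run it as planned. Stop the nucleases by going straight into denaturing lysis, carry the blanks through sequencing, trim adapters and poor bases, and assemble each sample separately, including its MiSeq reads where available. Identify cardiovirus contigs by protein similarity, map reads back, check the blanks for matching sequences, and align the translated polyproteins. Locate the junction using the flanking 2A and 2B sequences. Expect DVETNPGP or a close variant fitting D(V/I)ExNPGP, with ribosomal skipping between the glycine and final proline. Score each contig as an exact match, a variant, disrupted or not covered, and inspect the underlying reads for any departure. A read-supported match establishes that the virus encodes the motif and predicts skipping, while a sample without a qualifying contig tells you nothing about the motif.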